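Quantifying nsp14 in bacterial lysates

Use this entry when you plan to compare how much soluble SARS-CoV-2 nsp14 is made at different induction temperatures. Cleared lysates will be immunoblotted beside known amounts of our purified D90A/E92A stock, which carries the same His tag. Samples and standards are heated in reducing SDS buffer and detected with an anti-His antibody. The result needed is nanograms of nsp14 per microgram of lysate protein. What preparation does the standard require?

The standard needs only the usual checks of concentration and integrity. Its activity matters when it serves as a negative control for RNA cleavage, because a preparation of this mutant can give a slow, nsp10-dependent signal on 2-aminopurine RNA. Findings vary between labs, so anyone borrowing the stock for that purpose should assay it and nsp10 separately and together.

Here the protein is denatured, and the measurement is antibody binding. RNA cleavage cannot change the answer, so a nuclease assay would add nothing.

1. Measure the stock concentration and inspect it on a stained gel. Correct for impurities, because an error in the standard passes into every estimate.
2. Measure total protein in each cleared lysate, so that the induction conditions can be compared on the same basis.
3. Prepare at least five twofold dilutions of the standard. Several points are needed to show where the response is linear.
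4. Heat standards and lysates in the same sample buffer at 95°C for 5 minutes, so that all are unfolded alike.
5. Load them on one gel, since transfer varies between blots. Include an empty-vector lysate to reveal bacterial proteins that bind the antibody.
6. Transfer and stain the membrane for total protein. This exposes bubbles and uneven loading before they are mistaken for differences in expression.
7. Block, probe and image without saturation, because saturated bands understate the amount present.
8. Subtract local background and fit full-length band intensity against nanograms of standard. Rerun lysates that fall outside the linear range, where the fit is unreliable.
9. Divide each interpolated amount by the micrograms of lysate loaded to obtain the required figure.

Use the mutant stock as the blot standard without testing its activity.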